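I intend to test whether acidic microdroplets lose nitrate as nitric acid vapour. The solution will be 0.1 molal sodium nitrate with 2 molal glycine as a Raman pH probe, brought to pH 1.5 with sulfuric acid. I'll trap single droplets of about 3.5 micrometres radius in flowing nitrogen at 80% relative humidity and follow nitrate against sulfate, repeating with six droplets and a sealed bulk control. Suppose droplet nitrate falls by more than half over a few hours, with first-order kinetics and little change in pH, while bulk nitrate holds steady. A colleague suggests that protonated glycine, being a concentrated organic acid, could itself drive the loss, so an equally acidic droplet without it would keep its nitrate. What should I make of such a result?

Let's start with the proton budget. With a pKa near 2.35, glycine is almost 90% protonated, giving roughly 1.8 molal stored protons against 0.1 molal nitrate. Equilibration at 80% humidity concentrates both, but we can still lose all the nitrate with little pH change, so first-order decay makes sense.

Could glycine drive that loss? Nitric acid pressure depends on proton and nitrate activities, whichever acid supplies the protons. Glycine is effectively involatile and does not reduce nitrate here. It could shift activity coefficients severalfold, whereas stopping the loss would take orders of magnitude. Combining nitric acid's volatility with diffusion from a 3.5 micrometre droplet, we get roughly tens of minutes to hours. The sealed bulk has no such sink.

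Now we remove glycine. Reaching pH 1.5 takes only about 0.05 molal acid equivalents, including bisulfate, against 0.1 molal nitrate. That droplet would lose nitrate too, then stall as its acid ran out.

We should therefore read the result as nitric acid evaporation, with glycine sustaining the acidity. To answer the colleague directly, we can use a sulfate/bisulfate droplet with excess acid capacity and matched droplet pH. It should also lose nitrate, though perhaps at a different rate.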